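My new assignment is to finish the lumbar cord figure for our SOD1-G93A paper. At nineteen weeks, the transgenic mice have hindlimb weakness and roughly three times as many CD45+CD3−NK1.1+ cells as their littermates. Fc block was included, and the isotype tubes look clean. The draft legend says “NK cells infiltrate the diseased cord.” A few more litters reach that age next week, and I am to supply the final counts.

I cannot support that legend yet, or even substitute “innate lymphoid cells.” At this stage, microglia and CD45-high F4/80+ cells may themselves be NK1.1-positive. Since microglia upregulate Klrb1c, the staining is probably specific, and our clean isotypes cannot settle who carries it.

Next week's panel therefore gains CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. I will first set apart CD45-intermediate CX3CR1+ microglia and CD45-high cells marked as myeloid by CX3CR1 or F4/80. From what remains, I will count CD3−NK1.1+NKp46+CD49b+ cells, retaining CD11b+ ones and checking CD49a for type 1 innate lymphoid cells.

Each compartment gets its own NK1.1 threshold. Multiplying its size by its positive fraction, then subtracting the littermate value, will show how much of our excess it supplies. Myeloid cells could explain all of it.

Published findings conflict, so our own tissue must decide. I will backgate the old population, measure Klrb1c in sorted microglia and stain cord sections for NKp46 alongside spleen. Meanwhile, the legend will name only the markers and say that lineage is unresolved.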